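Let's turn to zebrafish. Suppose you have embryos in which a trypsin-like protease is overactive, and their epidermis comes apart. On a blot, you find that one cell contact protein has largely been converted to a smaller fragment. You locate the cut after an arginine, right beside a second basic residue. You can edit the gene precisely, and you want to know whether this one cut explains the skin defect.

Many of you would remove both residues so that the enzyme has nowhere to go. But if those fish fall apart too, what have you learned? Perhaps the cut was irrelevant, or perhaps you have effectively knocked out the protein. Beautiful junctional staining, normal abundance and intact dimers won't tell you which.

So begin by turning only the mapped arginine into glutamine, which is uncharged and of similar bulk. That may stop most of the cutting. Check the ratio of fragment to intact protein in embryos with the overactive enzyme, and touch the neighbor only if plenty of cleavage remains.

Then put otherwise normal homozygotes beside wild-type fish, substrate knockouts and protease knockouts. Measure survival, tissue structure and dye entry. Fish resembling the substrate knockout cannot answer your question. Fish resembling the protease knockout suggest that some cutting is necessary. With a usable allele, score rescue before its own problems start.

We are borrowing this rule from one mouse protein, so those comparisons are how you find out whether it transfers.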